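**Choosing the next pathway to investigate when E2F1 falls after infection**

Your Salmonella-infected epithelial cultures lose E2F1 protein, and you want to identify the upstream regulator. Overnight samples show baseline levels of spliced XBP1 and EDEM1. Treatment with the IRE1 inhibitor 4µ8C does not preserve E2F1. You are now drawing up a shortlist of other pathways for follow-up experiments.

**Possible cause:** IRE1 may still be responsible. Its kinase can signal while splicing stays flat, and 4µ8C blocks only its RNase. Infection can also lower the ligase RTCB, which both XBP1 splicing and the resulting EDEM1 induction require.

**Action:** Measure IRE1 phosphorylation before shortening your list.

1. Sample at 1 hour, then at 4, 8 and 24 hours, using lysis buffer containing phosphatase inhibitors.
2. Normalise the phospho-Ser724 signal to total IRE1, then divide each infected value by its time-matched mock value. Set the cutoff from replicate variation and confirm the band by knockdown.
3. Follow RTCB, phospho/total JNK, E2F1 and splicing over the same period.
4. Compare independent IRE1 siRNAs with 0.5 µM KIRA6 and 25 µM 4µ8C. The siRNAs are essential because KIRA6 affects both IRE1 activities and other targets.

**Decision:** Keep IRE1 on the list if its phosphorylation rises reproducibly. If knockdown and KIRA6 protect E2F1 while 4µ8C does not, pursue IRE1 kinase signalling and record splicing as a separate outcome.

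**Caution:** This behaviour rests on one epithelial model, and results elsewhere are mixed. Confirm it in your cultures, and attribute failed splicing to RTCB only after a rescue experiment.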